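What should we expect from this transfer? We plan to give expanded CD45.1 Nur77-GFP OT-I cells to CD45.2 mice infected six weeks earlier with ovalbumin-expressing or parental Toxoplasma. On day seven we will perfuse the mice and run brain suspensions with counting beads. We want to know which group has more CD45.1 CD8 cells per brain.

**Best answer:** Expect more in the ovalbumin group.

Your design includes an activity reporter read long after the cells go in, and such an indicator can mislead if it fails to separate stimulated cells from controls. In this model, for unknown reasons, day-seven GFP can look alike with and without antigen. Anyone asking about recognition in nodes should therefore decide by division-dye dilution relative to parental infection.

To spoil a result, though, GFP has to enter into it. You are counting cells by their congenic marker, and a donor counts once whether it is bright or dim. Even complete failure of the reporter leaves your answer unchanged.

Go ahead without adding a dye. Gate live CD45.1 CD8 cells, convert to totals with the beads, and compare the groups. Donors should accumulate where their antigen is present.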